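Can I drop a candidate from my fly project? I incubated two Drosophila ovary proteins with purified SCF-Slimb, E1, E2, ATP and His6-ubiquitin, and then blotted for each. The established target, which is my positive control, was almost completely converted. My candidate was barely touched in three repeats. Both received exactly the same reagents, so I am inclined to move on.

A His6 tag on ubiquitin can sharply reduce one protein's modification without affecting another target of that ligase, so your control cannot validate this negative. Repeat both proteins with untagged and His6-ubiquitin in parallel, keeping concentrations and enzymes identical. Compare how quickly each unmodified band initially disappears, correcting for reactions without ligase. If only your candidate recovers, keep it and use untagged ubiquitin from now on. If it stays weak, check the E2, folding, binding and phosphorylation. How often tags do this is unknown, because the evidence is sparse.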